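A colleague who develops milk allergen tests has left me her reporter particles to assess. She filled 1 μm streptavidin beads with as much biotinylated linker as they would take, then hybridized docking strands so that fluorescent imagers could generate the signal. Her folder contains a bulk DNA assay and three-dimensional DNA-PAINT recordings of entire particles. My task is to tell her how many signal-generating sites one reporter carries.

Her bulk assay counts strands whether imagers reach them or not. I should be prepared for hundreds of usable sites, around a thousandth of nominal capacity. Only one bead product supports that expectation, so her recordings must decide.

I'll link consecutive-frame localizations into binding events across each particle. Next I'll simulate candidate site numbers with her imager concentration, duration and rates, and select the number matching each event total. It should be near events/(k_on × c × t). I'll call these origami-equivalent accessible sites, because I am assuming the origami on-rate.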